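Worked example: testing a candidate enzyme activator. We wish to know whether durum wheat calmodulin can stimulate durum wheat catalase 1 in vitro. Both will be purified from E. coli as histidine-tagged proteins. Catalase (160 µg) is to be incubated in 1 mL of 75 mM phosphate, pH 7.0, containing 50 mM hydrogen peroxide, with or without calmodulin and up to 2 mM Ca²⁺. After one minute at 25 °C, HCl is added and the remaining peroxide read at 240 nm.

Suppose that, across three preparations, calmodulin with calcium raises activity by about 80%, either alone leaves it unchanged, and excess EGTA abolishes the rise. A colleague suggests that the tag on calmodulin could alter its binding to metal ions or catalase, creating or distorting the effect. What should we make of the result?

The measured quantity is the peroxide left after one minute. It can be consumed by catalase, decomposed by something else, or misread at 240 nm, and the tag must act through one of these routes to matter.

A histidine tag could carry nickel or traces of other metals into the reaction. To explain the result, however, these would have to destroy nearly as much peroxide as the catalase does, and only when calcium is present. Trace nickel is a poor catalyst at pH 7, and calmodulin alone, carrying the same tag and contaminants, does nothing. Nonspecific sticking or stabilisation by the tag should likewise appear without calcium. Histidine tags bind calcium negligibly compared with calmodulin's EF hands, so calcium dependence and reversal by EGTA point to calmodulin's normal conformational switch. A terminal tag might shift the affinity somewhat, but is unlikely to create this pattern.

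The calcium also has somewhere else to go, since 2 mM in 75 mM phosphate can partly complex and precipitate. Calmodulin needs only micromolar free calcium, however, and ample should remain. The calcium-only control shows that any precipitate does not itself change the apparent activity, and acidification should dissolve it before reading. Added protein contributes a little absorbance, which would understate peroxide consumption. These effects limit any precise calcium dose-response curve but do not generate the stimulation.

The result is best read as calcium-dependent stimulation of wheat catalase 1 by calmodulin, by about 80% under these in vitro conditions. The tag is an unlikely explanation. Repeating with cleaved calmodulin would be worthwhile if native binding constants were wanted, but the present conclusion does not depend on it.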